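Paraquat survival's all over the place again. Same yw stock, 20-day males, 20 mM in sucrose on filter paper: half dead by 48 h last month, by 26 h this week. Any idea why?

My best bet is the filter paper, since small differences in wetness change both the dose and how quickly the flies dehydrate. Use the same number of discs and a measured volume of 5% sucrose mix, enough to saturate without pooling (often 300 to 500 µl). Replace them daily and keep the vials in a humid box at 25°C.

Next is the paraquat. The powder is hygroscopic, so an old bottle gives a weaker dose than a new one. If you changed bottle or solution between runs, suspect this first. Make one 1 M stock and freeze single-use aliquots.

Third is the state of the flies. Longer starvation makes them drink more, while recent CO2 and larval crowding also shift sensitivity. Rear at a fixed density, avoid CO2 for 48 hours beforehand, and keep the starvation period and start time constant.

To separate these, split one cohort between old and new paraquat, each with your usual setup and the humid box, plus sucrose-only controls. Use five vials of 20 each and score three times daily. Deaths on sucrose alone point to drying, and a gap between solutions to the paraquat. If everything matches, suspect the cohorts.

If it still wanders, deliver the paraquat in 1% agar with 5% sucrose. Some drift will remain, so always compare against controls in the same run.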